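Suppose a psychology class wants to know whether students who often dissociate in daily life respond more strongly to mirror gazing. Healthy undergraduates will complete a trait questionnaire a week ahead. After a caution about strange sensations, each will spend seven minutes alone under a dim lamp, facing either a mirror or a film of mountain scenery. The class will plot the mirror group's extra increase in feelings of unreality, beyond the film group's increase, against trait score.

**Why could the plot mislead?**
The film raises depersonalization/derealization (DPDR) in average and high dissociators, but not detectably in low ones. Subtracting its effect can therefore flatten the very slope being sought.

**What should replace the film?**
Use a factual article, with room, light and duration matched. Reading causes no detectable DPDR increase at any trait level.

**What should be recorded?**
Record DPDR and absorption separately, before and after, in each arm. Video raises absorption across trait levels, and reading does so in average and high dissociators. Then plot mirror-minus-reading DPDR change against trait score.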